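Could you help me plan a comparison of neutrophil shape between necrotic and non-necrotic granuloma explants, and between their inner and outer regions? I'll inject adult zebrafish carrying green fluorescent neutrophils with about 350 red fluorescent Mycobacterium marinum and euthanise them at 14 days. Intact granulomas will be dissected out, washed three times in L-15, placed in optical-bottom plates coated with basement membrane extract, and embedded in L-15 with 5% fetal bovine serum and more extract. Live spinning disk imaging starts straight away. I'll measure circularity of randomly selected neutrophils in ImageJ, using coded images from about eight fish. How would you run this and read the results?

A neutrophil inside an intact granuloma keeps its immediate neighbours through dissection and washing. One at the surface meets wound signals, fresh serum and cool matrix, and may round up or polarise within minutes. To create a false difference, those responses would have to persist and vary by region or granuloma type. That is plausible at torn edges, but less likely throughout intact tissue, where local confinement and signals remain and brief cooling reverses quickly. Immediate imaging leaves little time for culture-driven change.

Optics also deserve a check, because dim, deep cells can lose their thin protrusions and look rounder. Comparing regions at similar imaging depths limits this.

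The plan can proceed. Process fish one at a time, image near 28 °C, record time since dissection, and revisit a few fields after 30 minutes to confirm stability. Define necrosis by an acellular core, and set the inner and outer boundary beforehand. Collect short z-stacks, exclude torn edges and overlapping cells, and calculate circularity as 4π × area/perimeter² using one segmentation rule. Compare type, region and their interaction, with granulomas nested within fish. Consistent differences can be read as local differences in neutrophil shape that probably existed in the animal, although roundness alone does not establish activation or death.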